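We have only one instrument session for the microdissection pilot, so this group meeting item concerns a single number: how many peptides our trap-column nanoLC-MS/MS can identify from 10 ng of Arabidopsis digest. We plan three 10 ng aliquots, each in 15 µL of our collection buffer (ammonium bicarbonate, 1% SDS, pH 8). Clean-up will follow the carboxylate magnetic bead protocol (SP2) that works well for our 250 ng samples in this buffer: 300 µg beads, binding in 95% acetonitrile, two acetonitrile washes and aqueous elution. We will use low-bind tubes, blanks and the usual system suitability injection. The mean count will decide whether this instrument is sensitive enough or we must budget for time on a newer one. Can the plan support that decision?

For that count to judge the instrument, something close to 10 ng of clean peptide has to reach it. The suitability injection tells us the system is running normally, and the blanks cover contamination and carryover, but neither tells us what the clean-up delivers. For that, we're leaning on SP2 working at 250 ng.

So what changes at 10 ng? Fifteen microliters of 1% SDS is 150 µg of detergent, a 15,000-fold excess over peptide, and the beads are in 30,000-fold excess. Our larger samples show that the chemistry works in this buffer, but they could hide a small fixed loss. If beads and surfaces kept 5 ng, say, that would be 2% of our usual sample and half of this one. Low-bind tubes help with the walls, but do nothing about incomplete binding to the beads or elution from them.

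Then there's leftover SDS. Even 99.9% removal leaves 150 ng, and suppression we'd never notice with strong signals could push weak ones below identification. We can't rely on the trap, since a reversed-phase trap retains SDS and passes it on during the gradient.

Would triplicates expose either problem? All three would suffer alike, so we could get a tight, low mean and blame the mass spectrometer. A high count would be good news, but a low one couldn't tell us whether to pay for a newer instrument or fix the preparation, and we have no second session to find out.

As it stands, then, the plan can't support the budget decision. Let's add triplicate 10 ng injections of the same digest, never exposed to SDS or beads, in clean loading solvent. We'll run them with the same trap and method, ahead of the SP2 samples, and judge the instrument on their count. Any shortfall in the SP2 samples then tells us what the preparation costs.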